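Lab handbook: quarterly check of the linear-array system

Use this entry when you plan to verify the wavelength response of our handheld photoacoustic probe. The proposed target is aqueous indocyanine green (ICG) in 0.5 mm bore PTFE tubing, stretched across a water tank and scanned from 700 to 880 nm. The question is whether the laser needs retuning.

1. Never retune on ICG alone. At 26.5 μM in 0.81 mm PTFE on a TriTom, it images as a ring and reads about 20 nm redder than in a cuvette, with more equal bands. Whether our setup behaves alike is unproven, so start with this check.
2. Mount identical tubes of ICG, 99.2 mM copper sulfate, nickel sulfate and water, so that all share one scan.
3. Match the absorbers to a peak optical density of 1 per centimeter and record cuvette spectra, A(λ), for comparison.
4. View the dye's cross-section beside the sulfates. A linear array can emphasize any tube's edges, so look for differences between them.
5. Segment each tube, obtain its background-subtracted mean S(λ), and calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ). This removes shared variation in illumination.
6. Judge the instrument by nickel, because copper agrees automatically.
7. If nickel tracks its cuvette spectrum while ICG departs from its own, the discrepancy is specific to that sample. Set the dye curve aside and leave the laser as it is.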